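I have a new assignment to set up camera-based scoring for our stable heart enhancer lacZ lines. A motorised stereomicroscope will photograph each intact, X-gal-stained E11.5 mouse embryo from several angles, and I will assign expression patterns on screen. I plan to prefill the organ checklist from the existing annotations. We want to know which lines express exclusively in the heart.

Prefilling could preserve a mistake, because some enhancers labelled heart-specific stain the liver too. Experts have seen this in individual embryos, though it remains unquantified.

I'll leave the checklist blank and score each liver deliberately, trying lines with fetal liver accessibility first without trusting that to catch everything. To test the photographs, I'll section a few negative-looking embryos with liver-positive and nontransgenic controls, all stained. Should reporter signal appear only in sections, negative calls will require sectioning. Should the two agree, I'll keep scoring on screen with a compulsory liver check.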